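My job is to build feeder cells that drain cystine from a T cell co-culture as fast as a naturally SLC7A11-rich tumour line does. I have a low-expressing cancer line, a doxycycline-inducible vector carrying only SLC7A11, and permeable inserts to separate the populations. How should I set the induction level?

I will be raising one component while leaving its shared partner unchanged. Newcomers and residents then have to divide the partner, and someone gets too little. In fly wings, an overexpressed active receptor can actually lower signalling, probably by taking a co-receptor from the native pathway.

Here the contested partner is SLC3A2, which several transporters need for delivery to the membrane. If I matched bands, my feeders would probably drain too slowly, and I would underestimate how much the tumour deprives T cells.

Added SLC7A11 tends to move less cystine per unit of protein than native SLC7A11, probably owing to that contest. I will titrate doxycycline well past the reference band and measure linear-range [14C]cystine uptake per cell beside the tumour line, with an erastin control. I will use the dose that matches uptake, expecting a heavier band.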